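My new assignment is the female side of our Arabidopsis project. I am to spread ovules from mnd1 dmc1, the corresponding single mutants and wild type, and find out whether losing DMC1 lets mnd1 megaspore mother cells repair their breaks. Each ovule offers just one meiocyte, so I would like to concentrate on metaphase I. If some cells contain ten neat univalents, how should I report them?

For now, I can only call them apparently intact. On the male side of this double mutant, plenty of cells pass inspection in meiosis I, but almost none escape fragmentation in the second division. Whether ovules share that discrepancy isn't established. I'll therefore collect anaphase II cells, with sisters apart, from the same plants and from the controls, and compare their fragmented fraction with that at metaphase I to anaphase I. If it climbs clearly, the univalents overstate rescue. However slow the dissections are, I'll base my verdict on anaphase II.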